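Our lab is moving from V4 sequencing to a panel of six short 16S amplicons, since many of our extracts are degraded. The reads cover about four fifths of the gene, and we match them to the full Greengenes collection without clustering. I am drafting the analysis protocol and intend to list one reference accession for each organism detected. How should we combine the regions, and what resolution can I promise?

Listing one accession per organism would often claim an identification the reads cannot support. Even with perfect reads, expect only about two in five references to be unique, up from one in five with V4. The rest share every sequenced base with at least one neighbour.

Establish the figure for your panel before promising it. Fix your rules for duplicates and ambiguous bases, then amplify every reference computationally, tolerating about two mismatches per primer. Trim the products to the primer-free bases your reads reach. Pool references with identical results across the panel, recording missing products as a separate state. Quote the share that amplify and have no partner.

For samples, sort reads into regions by primer and fit one abundance vector to all regions by maximum likelihood. Report inseparable references together. On a mock community, check precision, recall and each organism's ambiguity, exp(−Σ q ln q), where q denotes its candidates' normalised frequencies. Ambiguity can fall enormously while many candidates remain. Genus assignments, and often species assignments, can still be sound.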